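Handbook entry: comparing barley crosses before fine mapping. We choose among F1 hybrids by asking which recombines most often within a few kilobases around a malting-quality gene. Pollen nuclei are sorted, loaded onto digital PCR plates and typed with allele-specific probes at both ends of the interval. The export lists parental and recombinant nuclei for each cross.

1. Mix pollen from the two parents of each cross and process it beside the hybrid. Inbred parents cannot yield recombinant marker combinations, so this sample measures false calls, which may make up half the hybrid's raw count.
2. Replace probes with overlapping allele clusters, since miscalls imitate crossovers.
3. Use 1,000–2,000 nuclei per 26,000-partition well to limit shared partitions. Prepare for only about a fifth to be typed.
4. Divide recombinants by typed nuclei, then subtract the matching mixture's rate before taking ratios between hybrids. Shared background otherwise makes crosses look too alike.
5. Record raw and adjusted ratios, including the mixture's counting error, because subtraction can leave a tiny denominator.
6. Check the chosen cross in F2 plants. Experience differs among labs, and these loading figures come from rice.

If you later try raising recombination with dCas9-SPO11-1, first demonstrate rescue of a spo11-1 null. In rice, use the intron-containing gene, since a cDNA fusion can leave mutants sterile. Barley would need its own test.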